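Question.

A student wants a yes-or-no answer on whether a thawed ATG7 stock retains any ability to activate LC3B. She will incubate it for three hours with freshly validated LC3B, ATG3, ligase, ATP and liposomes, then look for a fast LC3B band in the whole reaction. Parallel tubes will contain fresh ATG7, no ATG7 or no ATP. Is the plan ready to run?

Model answer. The readout is a single gel position in a mixture of related forms. Co-migrating species are counted together, which misleads when the conclusion concerns only one of them. Here, soluble AMPylated LC3B can run with lipidated LC3B-II, so the band may overstate lipidation.

However, the student is asking only whether ATG7 can activate LC3B. AMPylation is that activation, and lipidation cannot occur without it. Any blend of the two species therefore gives the same answer.

The plan is ready, and fractionation is unnecessary. She should load the whole reactions and confirm that fresh ATG7 gives the shift. A fast band with the thawed stock, absent from both omission controls, shows that it retains activity.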